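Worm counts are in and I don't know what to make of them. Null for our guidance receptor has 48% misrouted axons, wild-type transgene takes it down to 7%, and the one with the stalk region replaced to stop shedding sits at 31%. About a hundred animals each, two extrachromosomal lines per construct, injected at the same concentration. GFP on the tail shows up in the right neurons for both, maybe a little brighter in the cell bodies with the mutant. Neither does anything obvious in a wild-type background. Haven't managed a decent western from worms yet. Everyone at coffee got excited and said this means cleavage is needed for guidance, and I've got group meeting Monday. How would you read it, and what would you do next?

I'd read it as partial rescue, which fits a role for cleavage but doesn't establish one. The stalk swap could be reducing delivery to axons, as the brighter cell bodies hint, or impairing signaling by changing receptor geometry. Swaps can also disrupt binding to a partner that raises surface levels. Array dosage and mosaicism could also contribute.

Before Monday, plot each line separately and compare axon to cell body GFP ratios at identical settings, ideally during outgrowth. A lower mutant ratio points to trafficking.

Next, check surface levels and shedding in transfected cells, since you haven't yet shown that cleavage is blocked, and a swap that protects one receptor can fail even in its paralog. Coexpress any known partners, and compare binding and surface levels with wild type. Then try a smaller mutation at the mapped cleavage site, preferably as a CRISPR knock-in. Restoring rescue by adding an unrelated cleavable sequence to the replacement stalk would be your strongest evidence.

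For group meeting, I'd say "the native stalk is needed for full rescue."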